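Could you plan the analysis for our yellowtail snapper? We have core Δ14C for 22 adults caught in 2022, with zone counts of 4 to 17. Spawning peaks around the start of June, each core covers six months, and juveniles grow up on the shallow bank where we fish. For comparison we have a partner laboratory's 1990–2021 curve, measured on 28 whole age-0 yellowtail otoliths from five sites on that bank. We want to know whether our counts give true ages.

The usual approach is to compare cores with an existing reference, and its weakness is that the reference may not record what local fish record. A coral colony can fit a line beautifully yet sit several per mil too high, making underestimated ages look correct. Your curve, however, comes from known-age fish of the same species on the same bank, and it covers all your estimated birth years. That concern does not apply, so use it as it stands.

1. Take the 28 reference values, each dated to the midpoint of the fish's short life. Regress Δ14C on date and draw 95% prediction intervals, which show where individual samples should fall.

2. Date each adult core as capture year − zone count + spawning time as a fraction of the year + half the period sampled. For a fish with ten zones, this gives 2022 − 10 + 0.42 + 0.25 = 2012.67.

3. Plot the cores over the reference. Correctly aged fish should scatter evenly about the line, mostly inside the intervals. Cores consistently above it suggest that the fish are older than counted, while cores below it suggest that they are younger.

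4. Subtract the predicted Δ14C from each measured value, square these residuals and add them up.

5. Repeat that calculation after shifting every age by one, two and three years in each direction. Keep the line fixed, and remember that adding a year of age moves the core date one year earlier.

6. Compare the seven sums. A minimum at zero supports your counts. A minimum after adding years indicates underageing, and one after subtracting years indicates overageing.

If zero wins, report the ages as supported through 17 years for this population. Include all seven sums, because a near tie with a neighbouring shift would leave a one-year bias unresolved.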